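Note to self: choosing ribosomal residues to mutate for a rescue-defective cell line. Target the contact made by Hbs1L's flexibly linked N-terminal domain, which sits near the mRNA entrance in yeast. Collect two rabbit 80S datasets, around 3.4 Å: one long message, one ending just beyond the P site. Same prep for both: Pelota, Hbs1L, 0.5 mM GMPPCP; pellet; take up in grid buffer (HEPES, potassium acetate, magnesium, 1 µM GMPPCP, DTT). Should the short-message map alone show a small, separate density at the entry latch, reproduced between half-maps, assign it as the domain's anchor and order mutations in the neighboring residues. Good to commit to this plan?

A message ending just beyond the P site leaves the entry channel empty, while a long message runs through the latch. Density unique to the short-message map could therefore be Hbs1L sensing a vacant channel, as the yeast position suggests. But vacancy also exposes rRNA bases and basic side chains that normally meet mRNA, and anything with an affinity for that surface would show the same dependence on message length.

The preparation supplies an obvious candidate. GMPPCP is present at 0.5 mM during assembly, and its base could stack at the latch while its phosphates bind nearby charges or magnesium. Pelleting and resuspending at 1 µM would strip a rapidly exchanging ligand, but carryover and slow release could preserve occupancy. Using the same preparation for both samples does not control for this, because the long message would block the site. Half-map agreement argues against noise, yet a bound nucleotide would reproduce just as well as a peptide. At about 3.4 Å overall, possibly worse locally, a small isolated feature may fit either, and the flexible linker leaves no chain to trace back to Hbs1L.

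The mutants would not settle the identity. Changing residues at the latch could disturb mRNA binding or translation and impair rescue indirectly, so even the desired phenotype might appear to confirm a contact that does not exist. The assignment needs evidence that the density depends on the domain itself.

Collect the two datasets, but hold the mutation order. If the feature appears, prepare one more short-message sample identically, using Hbs1L lacking the N-terminal domain, and compare particles containing Pelota and the Hbs1L GTPase core at matched resolution. If the density persists, it is not the domain's anchor, and those residues should be dropped as targets. If it disappears while the surrounding latch remains well resolved, the assignment is reasonably supported and the mutations are worth ordering.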